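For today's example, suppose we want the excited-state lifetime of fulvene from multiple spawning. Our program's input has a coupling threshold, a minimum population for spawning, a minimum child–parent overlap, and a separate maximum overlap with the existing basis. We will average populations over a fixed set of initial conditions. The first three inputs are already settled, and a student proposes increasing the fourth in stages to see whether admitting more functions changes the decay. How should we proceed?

Raise that maximum in stages, just as the student suggests, with the other inputs and the initial conditions held fixed. Each increase makes the redundancy test easier to pass, and you watch for the population curves to stop changing.

You may remember that this reasoning fails in FMS90. There, a single parameter, omax, is both the overlap a child must exceed with its parent and the overlap it must stay under with existing functions after back-propagation. Turning it up tightens the parent test. That is why 0.9 slows transfer in the two-dimensional butatriene cation model, and why FMS90 users work at about 0.4–0.6.

Now look at our input. The parent overlap has its own entry, and it stays put when we raise the maximum. Our fourth number really is just a redundancy limit, so we have no reason to confine it to the FMS90 range. Run the series, overlay the curves, and take the fulvene lifetime from the point at which a further increase leaves them unchanged.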